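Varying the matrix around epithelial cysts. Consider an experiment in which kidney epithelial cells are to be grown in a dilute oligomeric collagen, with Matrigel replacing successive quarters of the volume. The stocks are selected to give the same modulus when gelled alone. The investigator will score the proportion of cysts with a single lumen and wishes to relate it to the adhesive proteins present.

Stiffness must be established for each mixture separately. Although the stocks agree, gels containing one half or three quarters Matrigel are softer than pure collagen, so lumen scores may reflect mechanics as well as adhesion. This behaviour is known for 0.9 mg/mL pig skin oligomer with undiluted growth factor reduced Matrigel, and its cause is unresolved. Any formulation should be checked, even at one quarter extract.

Specify an acceptable stiffness difference first, as failure to reach significance is no proof of equivalence. Using one extract lot, determine the storage modulus, G′, of both stocks and all mixtures, starting with equal parts. Polymerise triplicates on the rheometer for 30 minutes at the culture gelling temperature, usually 37 °C, and read at 1 Hz and 1% strain. Record final concentrations and examine the fibrils by confocal reflection microscopy.

A stronger collagen stock that preserves the final collagen concentration is worth trying for soft mixtures, but success must be confirmed by remeasurement. Describe only gels within the specified difference as matched, and report stiffness as a confound for the rest.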